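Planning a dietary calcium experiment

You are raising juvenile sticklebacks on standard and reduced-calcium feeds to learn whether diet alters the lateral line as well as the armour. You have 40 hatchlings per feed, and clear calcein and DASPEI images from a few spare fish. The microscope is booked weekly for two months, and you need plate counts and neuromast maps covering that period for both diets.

A neuromast map records the organs that took up DASPEI on the day, so an unlabelled organ looks just like a missing one. In sticklebacks, repeated exposure is reported to make this labelling unreliable. If you restain everyone weekly, slower growers will have had more exposures by any given stage, and staining failure could resemble a dietary effect. Clear pilot images cannot exclude this. Calcein, however, can be repeated weekly for about two months.

The remedy is to allow one DASPEI exposure per animal.

1. Within each diet, assign eight fish to plate tracking and reserve 32 for neuromast mapping.
2. Keep the tracked fish singly from one week after hatching. Stain weekly with only 0.2% calcein for 10 minutes, wash twice and photograph lightly anaesthetised.
3. Draw four unused reserve fish per diet each week. Start at 6–7 mm and adjust the dates from the tracked fish so that sampling spans plate formation.
4. Give these fish calcein, wait one or two days, and apply 0.025% DASPEI for 15 minutes. Rinse, photograph and remove them from the experiment. Verify that your FITC and Texas Red filters distinguish the labels.
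5. Note their lengths, but stage them by plate count, as size at onset varies.
6. For every segment, record any calcification and whether neuromasts are absent, confined to the midline, or off it. Use plate ridges or adjacent neuromasts as landmarks, because the line lies above the horizontal myoseptum near the pectoral fin.
7. Cross-tabulate plates and neuromast patterns, then compare diets at matching stages. This yields a group sequence for neuromasts, without individual histories.

The warning comes from one unquantified observation, and findings elsewhere are mixed. Before reusing fish, or applying the restriction to another species, run the entire repeat schedule alongside stage-matched siblings stained for the first time, and see whether their counts agree.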